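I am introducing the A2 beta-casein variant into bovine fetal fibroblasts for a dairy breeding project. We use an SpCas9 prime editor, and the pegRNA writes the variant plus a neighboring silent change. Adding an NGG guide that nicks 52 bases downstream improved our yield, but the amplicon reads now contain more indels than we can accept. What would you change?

Most people would move to another NGG site, but any guide recognizing unedited DNA still allows both strands to be nicked together. Look instead for one that needs your edit, and accept NAG PAMs too, since SpCas9 can use them weakly. Search the edited strand opposite the pegRNA protospacer, favoring new PAMs or changes within ten bases of the PAM, however near the first nick. Try those guides first. NAG guides are little tested and some may do nothing, so require both fewer indels than now and more editing than the pegRNA gives alone.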